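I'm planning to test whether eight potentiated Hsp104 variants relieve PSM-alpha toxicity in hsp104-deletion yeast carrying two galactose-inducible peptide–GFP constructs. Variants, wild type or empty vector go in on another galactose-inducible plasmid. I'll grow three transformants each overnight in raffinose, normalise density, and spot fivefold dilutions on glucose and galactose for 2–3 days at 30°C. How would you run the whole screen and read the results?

Growth on galactose will reflect both relief of peptide toxicity and any cost of the Hsp104 variant. Potentiated variants can impair growth themselves, enough to hide a modest rescue. This is usually milder at 30°C than at 37°C, and spotting each variant in a GFP-only strain will reveal it.

A variant could also appear protective because its strain makes less peptide. However, all transformants share a parent, backbone and promoter, and wild-type Hsp104 controls for the extra expression load. Small differences are likely, but a drop large enough to mimic strong, variant-specific rescue is much less so. Blotting the hits is sufficient.

I would run the screen as you propose. Transform the same peptide-expressing parent with all ten plasmids, using an empty vector that retains the GAL promoter, and maintain selection for every plasmid throughout. Grow in raffinose, equalise density and spot onto both sugars, with vector and wild type on every plate. Include the GFP-only series and photograph on days two and three.

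Check first that glucose growth is even and that peptide plus vector grows clearly worse than GFP alone on galactose. Score rescue as at least one extra fivefold spot over vector in all three transformants, and improvement over wild type as the benefit of potentiation. For hits, blot GFP and Hsp104 against a loading control after roughly five hours of induction. Better growth with undiminished peptide supports suppression of toxicity, while claiming disaggregation would need microscopy or a solubility assay.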